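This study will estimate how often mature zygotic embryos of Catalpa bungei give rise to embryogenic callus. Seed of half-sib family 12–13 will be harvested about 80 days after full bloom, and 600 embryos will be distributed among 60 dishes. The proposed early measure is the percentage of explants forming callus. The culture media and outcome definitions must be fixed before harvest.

**Induction.** Embryos will be plated on MS with 1.5 mg/L benzyladenine (BA), 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel, at pH 5.8 and 25°C. Conventional 2,4-D medium with little cytokinin is excluded because this material forms only brown callus on it, which dies with continued subculture. Sixteen-hour days are adopted as the most plausible lighting, although the optimum is uncertain.

**Early outcome.** Green, yellow and brown callus will be tallied separately at 20 days, since a pooled percentage could credit dying tissue. Green callus is anticipated on slightly more than half the explants.

**Later outcomes.** We will record the fraction of green, compact calli turning yellow-green on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. We will then record the fraction of those becoming embryogenic within six weeks on MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA.

**Primary estimate.** We will report embryogenic calli per hundred starting explants, planning for three or four, with intervals accounting for clustering by dish.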